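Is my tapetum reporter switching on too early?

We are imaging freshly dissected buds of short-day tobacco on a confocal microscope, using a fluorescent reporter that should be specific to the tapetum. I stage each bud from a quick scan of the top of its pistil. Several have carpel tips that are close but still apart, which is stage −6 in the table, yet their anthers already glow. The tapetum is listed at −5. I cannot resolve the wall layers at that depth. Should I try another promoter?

Keep the promoter for now, because those anthers probably do have a tapetum. Tobacco carpels take long enough to close that "unfused" covers more than one anther stage. In short days, the inner tapetum shows up about two days ahead of fusion, while the outer appears around fusion itself. With tips almost meeting, expect the inner layer alone.

To check, fix and section the very buds you imaged, adding some whose carpels have only begun to arch. Give each bud separate entries for fluorescence, inner tapetum, outer tapetum and carpel fusion. Judge fusion in the sections, because touching tips can still have their own epidermises. Measure pistil length there too if it is below 3 mm.

Now plot all four entries against pistil length, keeping the buds that disagree with the table. Fluorescence that starts with the inner tapetum is on schedule. If it consistently starts before either layer is recognizable, investigate which cells express it. The two-day lead is not well established across cultivars or lighting regimes, so rely on your own series.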